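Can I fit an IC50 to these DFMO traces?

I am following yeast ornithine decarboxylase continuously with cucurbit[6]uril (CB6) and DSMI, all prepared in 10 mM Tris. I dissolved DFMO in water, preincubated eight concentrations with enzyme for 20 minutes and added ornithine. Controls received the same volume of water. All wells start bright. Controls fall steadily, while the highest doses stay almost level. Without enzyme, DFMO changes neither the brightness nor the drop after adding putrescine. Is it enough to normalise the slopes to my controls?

Your inhibitor stock is aqueous, and that settles the main concern with this reporter. Trouble arises when compounds arrive in DMSO, which competes with DSMI for CB6 and can remove most of the signal at an ordinary 0.5%, however well the controls match. Your wells contain none, and your enzyme-free checks show that DFMO itself leaves the reporter working. You can read the level traces as inhibition and analyse the plate as you proposed.

1. Choose an early interval after mixing in which the traces are approximately straight. Avoid the later portion, when substrate may be running down or most of the dye has been displaced.

2. Fit a slope for each well over that interval. Subtract the slope of the enzyme-free wells to account for drift, then reverse the sign so that activity is positive.

3. Use putrescine standards in the same buffer and ornithine concentration to confirm that fluorescence is approximately linear with product over this range. If it curves, convert the readings to concentrations before taking slopes.

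4. Calculate percentage activity as 100 × (rate with DFMO)/(mean rate of the water controls).

5. Plot activity against the logarithm of DFMO concentration and fit a four-parameter logistic curve. Check that your doses cover both plateaus and that the residuals show no obvious pattern.

6. Repeat with independently prepared dilutions, and report the IC50 with its confidence interval.

Include the enzyme amount, ornithine concentration, pH, temperature and 20-minute preincubation in your report. DFMO inactivates the enzyme irreversibly, so its apparent IC50 depends on how long they have been together. Keep that time equal across wells and repeats.

Your continuous format is suitable as it stands, and you can start fitting the traces you already have.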